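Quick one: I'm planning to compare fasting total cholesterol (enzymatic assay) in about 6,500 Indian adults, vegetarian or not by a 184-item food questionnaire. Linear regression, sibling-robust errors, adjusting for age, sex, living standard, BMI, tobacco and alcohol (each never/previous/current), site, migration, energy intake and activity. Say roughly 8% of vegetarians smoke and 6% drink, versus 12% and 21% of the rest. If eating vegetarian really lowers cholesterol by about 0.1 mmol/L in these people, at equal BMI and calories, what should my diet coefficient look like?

Your coefficient should be close to -0.1 mmol/L for vegetarians relative to the rest, with a 95% confidence interval of roughly 0.07 either side. A typical result would be -0.10, with an interval from -0.17 to -0.03.

For that estimate, I've assumed that about a third of your sample is vegetarian and that the residual standard deviation is around 1.1 mmol/L. This gives a standard error near 0.03, rising to perhaps 0.035 once you allow for sibling clustering and the overlap between diet and site. You would have roughly 80% power, so the interval will usually exclude zero, though not always.

The imbalance in drinking made me wonder whether never/previous/current is too coarse, since it ignores how much people consume. But the gap is 15 percentage points, and if drinkers' total cholesterol averages roughly 0.1 to 0.2 mmol/L higher, leaving alcohol out altogether would shift your coefficient by only 0.015 to 0.03. Your categories remove most of that. What remains comes mainly from drinkers in one diet group consuming more than drinkers in the other, and is probably around 0.01 or less. Smoking differs by just four points, so a similar effect would contribute under 0.01 even without adjustment. To manufacture a difference of 0.1, the amount consumed would need an implausibly large effect within these small minorities, so the three categories are adequate.

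Fit the model as planned. Because it includes BMI and energy intake, it estimates the difference at equal BMI and calories, which is the effect you specified.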